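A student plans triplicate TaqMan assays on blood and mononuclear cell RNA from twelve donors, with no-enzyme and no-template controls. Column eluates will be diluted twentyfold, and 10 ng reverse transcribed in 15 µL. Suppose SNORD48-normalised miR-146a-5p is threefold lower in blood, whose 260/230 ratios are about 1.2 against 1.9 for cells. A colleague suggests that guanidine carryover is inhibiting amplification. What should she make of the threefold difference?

Your colleague's suggestion is worth sizing up, because guanidine can both lower 260/230 and inhibit enzymes. However, guanidine thiocyanate absorbs so strongly near 230 nm that roughly millimolar traces can give a ratio of 1.2, whereas inhibition generally needs much more. You dilute the eluate twentyfold, then again into reverse transcription and again into PCR, leaving very little. To explain your result, it would also have to delay miR-146a about 1.6 cycles more than SNORD48, since any shared inhibition cancels. That is very unlikely here.

The samples themselves offer a better explanation. Whole blood includes granulocytes, which contribute SNORD48 but generally carry less miR-146a than lymphocytes do. Red cell RNA also takes up part of your 10 ng, so later raw Cq values in blood would not by themselves indicate inhibition.

I would take the threefold difference as a real difference in miR-146a-5p relative to SNORD48 between the two sample types, most likely reflecting their cell composition. It doesn't imply that any particular cell type has changed its expression. Provided your negative controls are clean, the 260/230 ratios give you no reason to re-extract or discount it.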